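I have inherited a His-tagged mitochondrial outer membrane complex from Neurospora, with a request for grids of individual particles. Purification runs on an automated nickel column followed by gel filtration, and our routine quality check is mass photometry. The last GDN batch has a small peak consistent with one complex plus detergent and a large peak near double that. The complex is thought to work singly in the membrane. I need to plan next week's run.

I could collect only the lighter species, but I would lose most of the protein. The heavy one may be a pair formed in detergent, whose contacts could distort the structure. That can happen whichever tag or instrument I use. My main change will be 200 mM arginine from extraction through elution. I cannot count on it rescuing the old batch.

1. I will work cold, check the pH of every arginine buffer, and carry an arginine-free control alongside.
2. I will suspend membranes at about 10 mg/mL protein in 100 mM Tris-HCl pH 8.0, 150 mM NaCl, 10% glycerol, protease inhibitors and 200 mM arginine. GDN goes in last, at 2% overnight.
3. After clarifying and loading, I will wash with 100 mM Tris-HCl pH 8.0, 150 mM NaCl, 200 mM arginine, 0.02% GDN and 20 mM imidazole, then raise imidazole to 300 mM to elute. I need neither EDTA nor desthiobiotin.
4. I can drop arginine for gel filtration in 20 mM HEPES pH 8.0, 150 mM NaCl and 0.02% GDN, then concentrate to about 5–6 mg/mL.

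This approach comes from Strep-Tactin purification and is untested on nickel, where arginine can weaken binding. I will therefore run a pilot and inspect the flow-through and washes. Heavy losses would mean less imidazole, less arginine or another tag.

Mass photometry requires dilution, so I also want blue-native PAGE of both final concentrates, plus SDS-PAGE to account for every subunit. I will settle on the lowest dose giving mostly single complexes and still look for pairs in the class averages.

If arginine disappoints, I will screen additives for unfolding and aggregation from 20 to 95 °C at 1 °C per minute, with buffer and water controls. A hit only counts if adding it at extraction improves the native gel.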